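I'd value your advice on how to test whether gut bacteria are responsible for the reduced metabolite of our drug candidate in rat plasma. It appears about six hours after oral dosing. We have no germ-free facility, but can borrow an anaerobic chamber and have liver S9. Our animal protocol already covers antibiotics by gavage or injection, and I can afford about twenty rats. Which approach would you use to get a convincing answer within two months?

I'd pair anaerobic incubations with an antibiotic depletion study, since the six-hour lag fits bacterial reduction.

First, incubate 10 µM drug with fresh 10% cecal slurry from three rats at 37°C, sampling over 24 hours. Include heat-killed and buffer controls. Run S9 with NADPH both aerobically and anaerobically, because oxygen can mask hepatic reduction.

Then give eight rats vehicle and eight oral vancomycin, neomycin and bacitracin (roughly 50, 100 and 100 mg/kg twice daily) for five days. These are poorly absorbed, limiting host effects. Skip an injected arm as a gut-sparing control, since repeated intraperitoneal vancomycin may reach gut bacteria too. Confirm depletion by fecal 16S qPCR, dose after a 24-hour washout, and measure parent and metabolite for 48 hours.

Conversion by live slurry plus loss of plasma metabolite despite preserved parent exposure is convincing. If ambiguous, recolonize with control feces and redose to see whether it returns.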